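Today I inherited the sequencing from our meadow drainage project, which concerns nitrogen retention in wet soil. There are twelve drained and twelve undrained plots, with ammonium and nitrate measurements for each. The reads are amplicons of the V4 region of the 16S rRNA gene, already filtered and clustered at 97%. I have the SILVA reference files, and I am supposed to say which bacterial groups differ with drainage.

My first question is whether the reference labels follow the history of the sequenced gene. With something like nrfA they do not. One gene clade spans several phyla, the classifier's votes scatter, and OTUs get stranded at Bacteria. In that case I would put the gene clade in front of every rank of each reference lineage.

But these reads are 16S, even though the project is about nitrogen. SILVA's taxonomy is built largely around this gene's tree, so similar sequences already share labels. Prefixes would only repeat what the lineages say.

I will therefore use the ordinary files. I will trim the references to V4, run classify.seqs with the customary bootstrap cutoff of 80, and take a consensus name for each OTU. After removing chloroplast and mitochondrial sequences, I will compare drained and undrained plots and report each OTU at its deepest supported rank. If some lack a genus, the short read or a gap in the references is the likely reason, and I will leave them at family or above.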